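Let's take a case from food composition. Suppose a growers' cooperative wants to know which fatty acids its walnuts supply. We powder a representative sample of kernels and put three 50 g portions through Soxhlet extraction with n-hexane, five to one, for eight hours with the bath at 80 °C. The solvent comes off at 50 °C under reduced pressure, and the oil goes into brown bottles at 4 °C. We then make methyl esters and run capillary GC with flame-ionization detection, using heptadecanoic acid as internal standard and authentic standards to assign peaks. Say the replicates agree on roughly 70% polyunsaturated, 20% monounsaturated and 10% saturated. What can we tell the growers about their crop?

If this profile turned out to be wrong despite agreeing replicates and well-matched standards, I would look for something that happened equally to all three portions before the standards could register it. The eight-hour extraction is my first suspect, since oxidation removes linolenic and linoleic acids preferentially and would make the oil look more saturated than it is.

How much would have to go? To bring a true 75% polyunsaturated down to 70%, I would need to destroy over a fifth of the polyunsaturates, roughly five grams in each portion. That would be severely degraded oil. Here the oil sits near hexane's boiling point of about 69 °C, under vapour that displaces much of the air, along with the walnut's own tocopherols. Evaporation is mild, and storage is cold and dark. I could believe a small rise in peroxide value, but hardly a loss on that scale.

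I also wonder about methylation. A purely base-catalysed method would convert the triglycerides while leaving free heptadecanoic acid essentially unesterified. But that would show up as a missing or tiny standard peak, and it would affect absolute amounts without changing the proportions among the walnut fatty acids. Neither route gives me a likely hidden failure, and the result is just what I would expect of walnuts.

I would tell the growers that the fatty acids in this crop are about 70% polyunsaturated, 20% monounsaturated and 10% saturated, so about nine tenths unsaturated. I would list the individual acids from the chromatograms, expecting mostly linoleic (omega-6), followed by oleic and alpha-linolenic (omega-3), with some palmitic and stearic. These are shares of the fat, so amounts per serving also need the oil yield. At a typical 65% oil, 100 g of kernels would supply roughly 43 g of polyunsaturates.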